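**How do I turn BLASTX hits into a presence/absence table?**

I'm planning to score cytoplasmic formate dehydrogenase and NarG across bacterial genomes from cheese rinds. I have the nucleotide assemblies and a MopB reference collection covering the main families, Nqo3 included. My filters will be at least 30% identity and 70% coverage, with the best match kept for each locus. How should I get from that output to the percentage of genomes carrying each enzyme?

**Best answer:** Verify each hit's metal ligand before collapsing the output by genome. Apparent complex I Nqo3/NuoG subunits lack it but can still come out labeled formate dehydrogenase, even with Nqo3 in your collection. There is little evidence on this and no reliable error rate. The following check is cheap, although its benefit hasn't been quantified.

1. Translate the hits yourself, since annotations can truncate selenoproteins.
2. Align all of them with their family's references. Don't exempt high scores.
3. Shelve sequences with missing stretches between the N-terminal iron-sulfur cluster and the ligand.
4. Read the ligand column. Formate dehydrogenase requires cysteine or selenocysteine, with in-frame UGA counted as a candidate. NarG uses aspartate, so a blanket cysteine rule would wrongly remove it.

Should many formate dehydrogenase hits fail, browse the genes flanking a few dozen. Revisit translation and alignment for those near the enzyme's partners or selenocysteine machinery. Remove those near nuo genes, see whether broader references help, and tally again. If almost everything passes, discard the exceptions and build your table from the remainder.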